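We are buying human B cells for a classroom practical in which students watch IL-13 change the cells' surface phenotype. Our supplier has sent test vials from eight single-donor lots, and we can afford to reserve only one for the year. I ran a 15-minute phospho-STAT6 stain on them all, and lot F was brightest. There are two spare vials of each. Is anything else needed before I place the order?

Choose the lot that gains the most CD23 after a day with IL-13. Give half of each sample 20 ng/mL, leave half untreated for the same 24 hours, and subtract the untreated CD23-positive percentage from the treated one, gating on live CD19-positive cells. Confirm the winner with your remaining vial.

Treat your phospho-stain as background information. Some donors make plenty of a shortened IL-13Rα1, which lights up pSTAT6 yet hinders the later changes your students need to see. Few donors have been characterized, so let lot F's own CD23 result decide its place.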